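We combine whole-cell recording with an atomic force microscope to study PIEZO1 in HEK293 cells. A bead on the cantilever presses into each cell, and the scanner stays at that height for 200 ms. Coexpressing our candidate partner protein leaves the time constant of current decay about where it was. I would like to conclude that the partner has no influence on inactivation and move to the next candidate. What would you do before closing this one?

Retest the partner by cell-attached pressure clamp before discarding it. A scanner held at one height lets force fall as the cell relaxes. Channels probably close because the stimulus fades, so the current can decay quickly even when inactivation is badly impaired.

Record cells with and without the partner in a high-potassium bath at −60 mV. Apply 500 ms suction steps in 5 mmHg increments to −80 mmHg, each preceded by one second at +5 mmHg, allowing about ten seconds for recovery. Divide peak by end-of-step current and average over three near-saturating pressures. Expect roughly 5 normally and nearer 2 with impaired inactivation.

Patches adapt too, so also divide the peak at −60 mmHg immediately after 500 ms at −20 mmHg by a rested peak. A ratio above the control's suggests less inactivation. Close the case only if both measures match controls, and name the stimulus in your conclusion.

Results differ between laboratories, so check your own system. Overlay cantilever force on current to see whether they fall together.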